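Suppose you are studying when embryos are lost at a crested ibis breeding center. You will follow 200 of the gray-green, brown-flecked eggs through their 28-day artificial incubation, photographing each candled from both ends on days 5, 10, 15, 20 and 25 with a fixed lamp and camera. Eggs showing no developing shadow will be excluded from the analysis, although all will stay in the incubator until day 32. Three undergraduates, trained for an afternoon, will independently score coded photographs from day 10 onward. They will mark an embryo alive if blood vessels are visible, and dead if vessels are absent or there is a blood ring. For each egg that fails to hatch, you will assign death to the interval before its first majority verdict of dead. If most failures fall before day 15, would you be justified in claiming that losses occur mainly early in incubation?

My scoring rule treats a failure to see vessels as evidence of death, so I need living embryos to show their vessels dependably. Coded photographs prevent expectations from guiding the students, and a fixed lamp and camera keep the images comparable. Five brief candlings should cause little heating or cooling. None of that ensures that the vessels can be seen.

The light has to cross a gray-green, brown-flecked shell. Shell pigments absorb some of the light that would distinguish blood from its surroundings, and the flecks lay a pattern over any fine branches. An egg could easily show a broad developing shadow, and so enter my analysis, without showing a single clear vessel. Later, the growing embryo itself blocks much of the view. Majority voting will not help, because all three students will be looking at the same obscured image and can agree on the same wrong answer.

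What happens to an embryo that dies on day 26 inside a dark shell? It may be scored dead on day 10, and when it fails to hatch, I will record an early loss. An identical egg that hatches never receives a death date, so its false verdict goes unnoticed. Using the first dead verdict means that one poor view can move a death forward by weeks. I could obtain mostly early failures even if most embryos died near hatching. Excluding shadowless eggs errs the other way, by discarding very early deaths with the infertile eggs, but I cannot assume the two errors cancel.

I do not know how opaque these shells will prove, but I am confident that the photographs alone would not justify the claim. I will open every unhatched egg on day 32, including the excluded ones, and date deaths by developmental stage, recording decomposed contents as uncertain. I will also count how often eggs that hatched were scored dead, which measures the false verdicts directly. Only if the opened eggs show mainly early deaths will I report that pattern.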